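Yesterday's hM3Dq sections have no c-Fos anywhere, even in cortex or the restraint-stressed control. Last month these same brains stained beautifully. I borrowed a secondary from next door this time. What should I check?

The borrowed secondary is the likeliest culprit. Check that it recognises your primary's host species (and isotype, for a mouse monoclonal), and that its label suits your filters or detection kit. If it matches, it may have degraded.

Run spare stressed-control sections side by side with the borrowed secondary and your original, or a proven equivalent. If only yours works, you have the answer. If both fail, try a fresh primary aliquot and, for DAB, fresh peroxide and azide-free HRP buffers. Suspect the tissue last, mainly if it has sat in fixative or PBS, and try citrate retrieval.

Keep yesterday's sections. If the species was wrong, the primary should still be bound, so you can usually wash them and add the correct secondary at about 1:500 for two hours.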